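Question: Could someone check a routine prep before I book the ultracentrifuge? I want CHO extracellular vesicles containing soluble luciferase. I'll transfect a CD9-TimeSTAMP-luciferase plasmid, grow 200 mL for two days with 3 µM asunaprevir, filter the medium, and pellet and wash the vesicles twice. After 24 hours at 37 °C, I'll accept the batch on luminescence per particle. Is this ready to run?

Best answer: Look at when the cargo is supposed to come off its anchor. You prevent that throughout production and rely on it happening in the purified product. Any scheme like this can give well-loaded particles full of unprocessed precursor, since loading doesn't depend on the reaction ever recovering.

That is what happens with CD63-TimeSTAMP-Cre from HEK293-derived cells. Vesicles made with asunaprevir contain barely any free Cre, and up to three days of warmth adds none. Drug carryover is one possibility, but it is unproven. With a different host, anchor and cargo, I can only suspect the same outcome. Your acceptance test could easily miss it, because tethered luciferase can also emit light, so you'd pass a batch with next to no soluble enzyme.

Run a small pilot with asunaprevir omitted from transfection onward, keeping your present recipe as the reference. In the Cre system, drug-free cultures still load cargo, seemingly because the linker cuts slowly. Harvest both at 48 hours and blot equal particle numbers for luciferase, before and after 24 hours at 37 °C. If your construct follows suit, the drug-free vesicles should have the stronger free band, and warming should change neither sample. In that case, scale up without drug and freeze immediately after purification.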